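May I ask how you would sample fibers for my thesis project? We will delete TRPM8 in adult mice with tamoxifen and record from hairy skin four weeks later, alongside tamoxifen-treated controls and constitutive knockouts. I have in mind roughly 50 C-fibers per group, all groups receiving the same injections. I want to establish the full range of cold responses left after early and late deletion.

Tamoxifen's own effects will occur to everyone, but identical injections balance them across your groups. The harder part is asking for a full range from so few observations. The edges of a distribution are what a small sample loses first, and a type present at one in fifty will be missing from more than a third of samples your size.

In constitutive knockouts, that edge includes fibers that fire strongly early in cooling and then adapt. Finding units by touch can leave them out despite their normal mechanical thresholds, probably through chance alone. I don't know whether adult deletion spares them, but missing them would make both deletions look more complete, and perhaps more alike, than they are.

Find your 50 with a rod, cool them all, and use that set for prevalence. Then search every group again using ice, with the bath at 33–35°C for both searches and enough flow for quick rewarming. Carry a 1 cm³ cube slowly across the corium, just clear of the surface, watching for firing that starts immediately and fades on withdrawal. Ring the spot, verify a single unit, let it rewarm, and cool it to about 7°C over a minute before testing it mechanically. Work through at least 100 filaments in each knockout group, count the negatives, and plot the ice-found units apart from the rest.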